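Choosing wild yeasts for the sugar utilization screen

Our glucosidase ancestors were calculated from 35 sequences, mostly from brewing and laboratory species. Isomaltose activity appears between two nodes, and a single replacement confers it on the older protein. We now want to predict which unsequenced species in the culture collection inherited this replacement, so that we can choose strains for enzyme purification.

The standard shortcut is to mark everything below the younger node as a carrier, but that treats an estimated origin as known. Our familiar yeasts may have gained the residue independently, leading the software to place it in an ancestor that lacked it. Many predicted carriers would then never have inherited it.

1. Retrieve every usable genomic and transcriptomic homolog, with close outgroups. Give priority to early-branching wild species within each lineage, since they best distinguish inheritance from separate acquisition. This step matters most.
2. Recalculate the tree and both nodes, because alternatives drawn from the old alignment retain its bias.
3. Plot the residue on the tree, noting posterior probabilities and independent gains, because each gain defines its own set of expected carriers.
4. Compare subsamples of growing size. Evidence for this error comes from one enzyme family and sets no minimum sample, so look for stability yourself.
5. Assay the revised candidates in the rebuilt older protein, because another replacement may explain the ancient activity.
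6. Predict carriers from the supported origins, and keep some noncarriers in the screen, since they may also be active.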